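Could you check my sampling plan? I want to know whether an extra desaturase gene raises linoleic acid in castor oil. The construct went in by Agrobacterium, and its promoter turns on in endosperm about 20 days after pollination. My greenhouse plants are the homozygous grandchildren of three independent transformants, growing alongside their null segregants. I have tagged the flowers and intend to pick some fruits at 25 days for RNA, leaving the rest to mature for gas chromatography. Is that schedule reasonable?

Go ahead with your schedule, allowing only your usual number of spare fruits. Early timing causes trouble when Agrobacterium is injected into the developing seed itself. Castor treated that way at 20 to 30 days rarely lasts three more weeks, so one waits until about day 40. Your seeds inherit the gene and are never punctured, so that source of abortion is absent. Confirm the transcript at 25 days, let the remaining fruits ripen, and compare each line's fatty acids with those of its null segregants, treating plants as replicates.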